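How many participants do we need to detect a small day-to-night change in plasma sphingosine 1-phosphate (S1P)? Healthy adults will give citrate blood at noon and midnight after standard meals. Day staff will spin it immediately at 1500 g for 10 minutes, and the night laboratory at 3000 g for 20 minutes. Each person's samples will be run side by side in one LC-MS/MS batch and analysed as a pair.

Most people would ask about assay drift, but running each pair together takes care of that.

Before calculating power, notice that one arm gets much more vigorous processing, as though everything beyond "enough" were equivalent. Responses often turn around instead, because harsher conditions recruit unwanted processes. When fluorine is measured as gallium fluoride in a furnace, heat is needed to form the molecule, yet further heat lets calcium depress the reading, probably by capturing fluorine.

In your tubes, force is needed to remove platelets and their S1P, while further force may squeeze S1P out of red cells. That explanation is unproven, but any such increase would land entirely on midnight. It could create a rhythm or conceal one, and more participants would only make the wrong estimate more precise.

Citrate blood spun at 2000 g or more for 20 minutes can yield slightly higher S1P than blood spun at 1000–2000 g for 10 minutes, provided the gentler run removes the platelets. Not every lab sees this, and platelet clearance varies for unknown reasons, so check both settings on split draws.

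For the study, put both shifts on 1500 g for 10 minutes and count residual platelets from each centrifuge. If many remain, have both shifts transfer the plasma and re-spin it at 15,000 g for 10 minutes before freezing. Pilot that common procedure, and calculate your sample size from the scatter of its within-person differences.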